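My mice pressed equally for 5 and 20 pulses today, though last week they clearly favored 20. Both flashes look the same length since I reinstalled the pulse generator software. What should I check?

My bet is that the reinstall reset your settings and both levers now deliver the same train. At 20 Hz, 5 pulses last about a quarter of a second and 20 last a second, a difference you should easily see.

Check these in order:

1. Compare pulse count, frequency, pulse width and train duration on both channels with last week's notes. Some programs use duration to set the count, so a shared default makes the trains identical. Reenter the values and send them to the device.
2. Check that each lever triggers its own train, since both inputs may now point to one program.
3. Look at the trigger mode. In gated mode, the light lasts as long as the signal from the operant box. Set it to play one complete train per trigger.

Then press each lever by hand and count pulses on an oscilloscope, or film the fiber tip against paper in your phone's slow motion mode. If the counts are still wrong, trigger each train from the software. Correct trains there point to the input mapping or trigger mode, while wrong ones justify restoring the old version.

Flag every session since the reinstall, and save a copy of the working configuration. The preference should return within a few sessions. If it doesn't, measure power at the tip.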